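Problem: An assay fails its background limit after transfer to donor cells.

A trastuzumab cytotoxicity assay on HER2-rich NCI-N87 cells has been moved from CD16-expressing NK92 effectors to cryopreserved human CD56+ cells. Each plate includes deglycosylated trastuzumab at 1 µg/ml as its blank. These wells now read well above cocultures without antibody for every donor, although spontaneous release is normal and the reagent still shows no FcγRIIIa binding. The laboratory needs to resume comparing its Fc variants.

Primary CD56+ cells are sensitive enough to reveal antibody activity that NK92 cells and binding assays miss. Deglycosylated trastuzumab can act as a roughly 200-fold weaker antibody, starting to kill about where the parent plateaus and reaching around 40% of parental lysis by 1 µg/ml. The blank probably contains real killing. Subtracting it would shrink the maxima and turn low-dose values negative.

1. Rest the isolated effectors overnight, then incubate about five per target for three hours.
2. Replace the single blank with a full titration. Run the parent, variants and deglycosylated antibody at the same concentrations for each donor, in tenfold steps from 0.0001 to 1,000 ng/ml. Drop unhelpful low doses after a pilot.
3. Compute specific lysis as 100 × (sample − spontaneous release)/(maximum − spontaneous release).
4. Subtract only the lysis from effectors plus targets without antibody, and apply the background limit to those wells.
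5. Confirm that the parent has two plateaus and that the control falls to baseline when dilute. Describe it as silent only at those doses.
6. Fit four-parameter logistic curves, and compare log EC50 differences and maximum lysis ratios within each donor. For curves that never level off, give top-dose lysis and the concentration shift at equal lysis.
7. If Fc independence matters, add F(ab')2 fragments or CD16 blockade, and include targets with antibody but no effectors.
8. Check the control's purity. About 0.5% glycosylated antibody could produce a similar shift. Cooperation among weak Fc contacts on coated cells is another possible cause, but remains unproven.

The expected sizes have a narrow evidence base, so confirm them with these targets and measure again for other antibodies, sparse antigens or Fc-silencing mutations. If a variant with modestly better receptor binding shows no gain with donor cells, the NK92 assay may resolve the difference better.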